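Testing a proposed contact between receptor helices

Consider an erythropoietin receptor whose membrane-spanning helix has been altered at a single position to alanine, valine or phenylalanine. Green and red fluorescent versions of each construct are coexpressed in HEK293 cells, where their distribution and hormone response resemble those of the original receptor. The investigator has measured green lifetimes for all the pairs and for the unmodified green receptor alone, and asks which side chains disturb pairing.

Measure a separate donor-only lifetime, τD, for every construct, matching the session, compartment and settings of its paired measurement, τDA. Then calculate its FRET efficiency, 1 − τDA/τD, with both lifetimes amplitude-weighted.

The unmodified receptor is an unsafe substitute. Even a functional mutant with a distant, flexibly attached tag can have a baseline shifted enough to cancel or imitate the entire FRET signal. An unchanged baseline for alanine also says nothing certain about valine. Because these shifts remain poorly understood, share a reference only after demonstrating agreement well within the effect of interest.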